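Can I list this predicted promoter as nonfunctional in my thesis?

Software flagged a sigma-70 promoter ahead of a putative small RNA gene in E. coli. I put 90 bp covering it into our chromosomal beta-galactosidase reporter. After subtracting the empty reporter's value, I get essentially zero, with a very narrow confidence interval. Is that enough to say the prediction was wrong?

Not yet. Your interval is narrow around a difference that may use the wrong zero. An insert can reduce reporter background by a few Miller units, enough to conceal a working weak promoter completely.

Remake the same 90 bp with the conserved −11 adenine changed to thymine in each candidate facing the reporter, keeping the junctions identical. Measure the constructs together and take intact minus mutant as the activity. If the mutant is reproducibly lower, the promoter works. Without that control or transcript evidence, your thesis should call weak activity unresolved.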